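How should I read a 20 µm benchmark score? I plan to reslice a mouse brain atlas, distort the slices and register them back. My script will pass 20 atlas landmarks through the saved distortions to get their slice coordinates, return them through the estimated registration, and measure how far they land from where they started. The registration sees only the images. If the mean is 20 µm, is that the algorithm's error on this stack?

It is. Landmark scores overstate an algorithm's error when someone places the points by hand, because placement error enters the score and dominates once registration is good enough. Your slice coordinates come straight from the saved distortions, so there is no annotator contribution to remove. You are already measuring against the true mapping.

A distorted atlas may be easier to align than real sections, so the figure is probably optimistic for tissue. Go ahead and report 20 µm as the algorithm's mean error on simulated sections.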